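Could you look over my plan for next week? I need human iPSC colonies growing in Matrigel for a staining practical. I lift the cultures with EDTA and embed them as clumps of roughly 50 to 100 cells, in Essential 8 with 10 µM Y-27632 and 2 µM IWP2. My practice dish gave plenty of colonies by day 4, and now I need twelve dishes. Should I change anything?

Go ahead with your current medium. Y-27632 can fall short when single cells are embedded sparsely in albumin-free Essential 8, and that is when you would add 1% serum albumin. Experience with this differs among labs, so test it side by side if you ever switch to single cells.

You are embedding clumps, whose cells keep their neighbours, and they already grow well. Pipette gently to keep them intact, divide them evenly among the twelve dishes, and set the gel at 37°C for 30–60 minutes. Feed as before and fix on day 4.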